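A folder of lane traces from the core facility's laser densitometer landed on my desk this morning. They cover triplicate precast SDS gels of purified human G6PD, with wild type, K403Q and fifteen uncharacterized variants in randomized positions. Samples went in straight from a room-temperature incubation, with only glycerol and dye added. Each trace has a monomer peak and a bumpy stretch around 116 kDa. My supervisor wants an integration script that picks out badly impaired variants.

These traces arise as the gel's SDS pulls unheated enzyme apart. Working G6PD ends up mostly monomeric, while variants with faulty structural NADP+ binding can survive as slower, dysfunctional dimers. Integrating the whole bumpy stretch as healthy assembly would flatter them.

My script will integrate top, middle and bottom dimer peaks separately, dividing each baseline-corrected area by their total plus monomer. More top peak and less monomer than wild type earns a defect flag. Other groups' experience is mixed, so I will verify the rule with K403Q and activity assays.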